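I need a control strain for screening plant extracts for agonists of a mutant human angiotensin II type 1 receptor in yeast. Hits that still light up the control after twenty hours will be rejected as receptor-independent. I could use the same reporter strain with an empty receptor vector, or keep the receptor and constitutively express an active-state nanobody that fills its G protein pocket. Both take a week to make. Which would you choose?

One option removes the target, while the other relies on a resident binder to cancel it. Those are equivalent only if binding does nothing except block. A binder present during a protein's production can also stabilize it and increase the amount delivered, so the supposedly disabled cell may respond better than the original.

In your nanobody strain, a real agonist could thus give a strong signal. Your rule would reject it as an artefact, and you could discard precisely the extracts you wanted.

Choose the empty vector. With this receptor, active-state nanobodies can raise maximal output roughly twofold to more than tenfold, probably because additional surface receptor outweighs competition for G protein. Basal output doesn't rise, so the strain would look reassuringly quiet until stimulated. Other receptor-nanobody pairs do inhibit, but the binding site doesn't identify them.

Match the strains for markers and medium, verify that angiotensin II activates only the receptor-bearing one, and test each hit in both. If you later want the nanobody as a tool, first compare it with an irrelevant nanobody at zero and maximal agonist.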